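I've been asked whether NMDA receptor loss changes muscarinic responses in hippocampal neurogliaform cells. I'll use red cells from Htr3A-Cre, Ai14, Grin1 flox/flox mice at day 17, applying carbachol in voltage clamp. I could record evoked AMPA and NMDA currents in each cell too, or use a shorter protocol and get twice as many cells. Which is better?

The shorter protocol lets a marker guarantee a separate event. Whenever that event fails in some cells, they drag the group towards normal. Plasmid mixtures do this: cells expressing one often lack expression of the others, for unknown reasons. My red cells could similarly keep their receptors, hiding a muscarinic change however many I collect.

Indeed, Htr3A-Cre leaves only about a quarter without synaptic NMDA current, and half with NMDA/AMPA ratios above 1, with no improvement over younger pups. That's unexplained, and Nkx2.1-Cre gives nearly complete loss, so calibration has to be driver by driver. I'll take the longer protocol, set my cutoff at the matched control minimum, and compare low-ratio cells with escapers from the same slices.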